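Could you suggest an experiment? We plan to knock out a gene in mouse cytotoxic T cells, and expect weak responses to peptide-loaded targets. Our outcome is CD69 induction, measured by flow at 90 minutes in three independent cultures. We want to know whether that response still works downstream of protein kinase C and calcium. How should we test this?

This resembles cases in which a bypass leaves some other requirement of the readout unmet, so that intact machinery appears broken. With Lamp1, PMA and ionophore can leave a need for integrin contact, and poor adhesion then mimics failed exocytosis. Labs differ on that, so anyone measuring degranulation should check it.

But the error needs a contact-dependent signal, and yours is CD69, which the drugs induce strongly without targets. Use the ordinary bypass. Give knockout and control cells 10 ng/mL PMA and 1 µM A23187, alongside unstimulated wells. Normal CD69 shows that the downstream response works, while reduced CD69 points to a fault within it.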